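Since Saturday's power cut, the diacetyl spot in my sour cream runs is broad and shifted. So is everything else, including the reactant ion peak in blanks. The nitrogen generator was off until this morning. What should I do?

Your system most likely took in moist room air while the nitrogen was off, and the generator may not be back to full purity yet. Water changes the ion clusters, shifting everything in drift time. Since the reactant ion peak (RIP) is affected in blanks too, look to the gas and detector. This is usually recoverable.

1. Pause samples and compare actual temperatures, flows and drift settings with a good run, since a power cut can restore defaults or leave a heater off.
2. Check the generator's pressure and purity indicators, and let it vent for its recommended start-up time. Use a cylinder of 99.999% nitrogen meanwhile if you have one.
3. Check the moisture and hydrocarbon traps and replace any that are spent, as wet start-up gas can exhaust them. Check disturbed fittings with an electronic leak detector, since soap solution contaminates the IMS.
4. Purge with dry gas for an hour or two, then run the cleaning cycle overnight, within the temperature limits of the drift tube and column.
5. Let temperatures settle fully, then compare a blank's RIP position, width and height with last week's. Use raw drift time, because normalising to the RIP hides the shift, and allow for small changes with atmospheric pressure.

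If the RIP is improving, keep purging, as recovery can take a few days. If it stalls, cylinder nitrogen is the quickest test. Improvement on the cylinder points to the generator or its filters. No improvement after a day or two suggests a leak or an electronic fault, such as the drift voltage or ion shutter, so send the service engineer your before and after blanks.

Resume once the RIP and your ketone mix or diacetyl standard are within their usual limits, keeping your existing peak windows. Rerun everything measured since Saturday from fresh aliquots, because moisture changes signal size too and realignment won't correct that. Freeze waiting samples now, since diacetyl keeps changing in the fridge.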